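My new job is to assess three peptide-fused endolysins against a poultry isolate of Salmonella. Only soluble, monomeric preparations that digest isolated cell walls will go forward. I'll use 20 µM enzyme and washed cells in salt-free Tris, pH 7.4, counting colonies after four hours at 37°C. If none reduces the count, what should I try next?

Misfolding is everyone's first suspect, but preparations that digest walls evidently contain working enzyme.

What strikes me is that all my negatives would come from one customary environment. A protein outside its working range looks just like a useless one. A plant chitinase can seem unable to cut bacterial signals until its handling and assay pH are changed, though which change matters is unsettled. My equivalent custom is the Tris, and trusting it could have me rebuilding perfectly capable fusions.

Even without salt, and even by plating, a fusion can appear dead in Tris at pH 7.4 while killing at 8.0, or in HEPES at 7.4. I can't explain that or predict my constructs' preferences. So I'll cross the two buffers, at 20 mM, with both pH values, give each a storage-buffer control, and sample at 0, 1, 3, 6 and 12 hours. Any rescue must reach one log in three independent cultures.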